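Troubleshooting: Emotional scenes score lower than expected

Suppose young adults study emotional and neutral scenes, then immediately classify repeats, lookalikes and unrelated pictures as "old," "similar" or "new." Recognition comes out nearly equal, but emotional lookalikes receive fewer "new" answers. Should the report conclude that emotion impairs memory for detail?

Counting "new" answers is customary, but incomplete. In this task with young adults, it favors neutral scenes, whereas counting "similar" favors emotional ones. Neither count is established as the better measure.

Using response proportions for each participant and category, calculate P(new | lookalike) − P(new | repeat) and P(similar | lookalike) − P(similar | unrelated). Report both. If the rankings match, proceed. Otherwise, describe the result as dependent on scoring and withhold the impairment claim. First try having fresh participants choose between each studied picture and its own lookalike.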